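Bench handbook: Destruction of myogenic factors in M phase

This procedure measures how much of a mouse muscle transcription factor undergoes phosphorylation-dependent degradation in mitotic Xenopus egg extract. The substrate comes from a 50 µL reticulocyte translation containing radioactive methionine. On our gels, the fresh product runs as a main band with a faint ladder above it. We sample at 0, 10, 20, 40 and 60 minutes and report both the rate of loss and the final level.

The ladder in the fresh product suggests that lysate kinases have already acted. Such molecules can reach a protected, hyperphosphorylated state sooner, so direct addition may understate degradation.

1. Equilibrate desalting spin columns (about 6 kDa cutoff) in 20 mM Tris-HCl, pH 7.5, during translation so that they are ready.
2. Divide the product into untreated, phosphatase and mock portions. The comparison is essential because the evidence rests on a single factor.
3. Give the phosphatase portion alkaline phosphatase agarose for 30 minutes at 37°C, titrated to leave only the fastest band. Give the mock plain beads to control for warming and adsorption.
4. Desalt every portion. This removes free methionine and the beads, whose enzyme would disturb the extract.
5. Mix 2 µL of each, with similar counts, into 18 µL of one extract at 25°C. Equal volumes matter because lysate kinases pass through the column.
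6. Divide the total of all bands by the time-zero total, so that shifting is not scored as loss.
7. Adopt the treatment if it delays the top band and lowers the residue. Omit it if the preparations behave alike.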